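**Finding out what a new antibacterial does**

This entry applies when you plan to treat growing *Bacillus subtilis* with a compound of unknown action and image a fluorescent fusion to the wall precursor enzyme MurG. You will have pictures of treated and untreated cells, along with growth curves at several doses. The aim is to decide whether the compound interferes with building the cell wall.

1. **Let MreB movement decide.** Overlay two GFP-MreB images taken 30 seconds apart. Motion stops with the lipid II binders vancomycin and nisin, and continues with the ionophore valinomycin. All three give large MurG foci, so those cannot answer the question. Our bet is that valinomycin's depolarization pulls fluid membrane domains together and MurG goes with them.

2. **Score only unclustered MreB on the membrane.** Ionophores can aggregate or detach it, and that protein tells you nothing reliable about synthesis.

3. **Standardize treatment.** Grow cells in Mueller-Hinton broth at 30°C to an OD600 of 0.3. Choose doses that reduce growth by 50–70% without lysis. Image at 10 and 30 minutes, because patterns change with exposure.

4. **Run references alongside.** Start with 0.5 µg/mL vancomycin, 0.8 µg/mL nisin and 10 µg/mL valinomycin. The last needs cells grown with 300 mM KCl, so include an untreated control in that medium.

5. **Measure depolarization two ways.** Use GFP-MinD and 1 µM DiSC3(5) in 1% DMSO, since some non-depolarizing drugs also disturb MinD. Nisin depolarizes cells as well as stopping MreB, so allow for both effects.

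6. **Examine the remaining MurG signal.** Small foci survive valinomycin, though they thin out with time. Vancomycin removes them, and nisin sends MurG into the cytosol. Sorting unknowns into those three bins is what we would try first.

7. **Check the bins blind.** Have someone score coded reference images, and include CCCP to see whether another depolarizer looks like valinomycin. Repeat this before a large screen with different drugs, expression levels, growth phases or species, as the patterns may shift.

8. **Make the call.** Report stalled wall synthesis when MreB stops, and depolarization when both potential assays agree. Add the MurG pattern as support only if the references separated in the blind check.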